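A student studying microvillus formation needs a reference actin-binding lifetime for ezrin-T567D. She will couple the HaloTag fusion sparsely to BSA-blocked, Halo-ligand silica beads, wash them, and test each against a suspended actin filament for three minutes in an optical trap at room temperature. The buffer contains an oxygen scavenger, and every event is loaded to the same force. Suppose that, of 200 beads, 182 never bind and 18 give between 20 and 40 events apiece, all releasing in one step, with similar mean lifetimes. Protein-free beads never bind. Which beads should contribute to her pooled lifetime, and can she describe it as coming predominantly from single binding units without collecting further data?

The silent beads are useful, because they tell us how sparse the coating is. With 18 of 200 binding, random coupling implies about 0.094 accessible, active units per bead. Poisson statistics then predict that roughly 95% of the binding beads have just one, so perhaps one of the 18 has more. Allowing for counting uncertainty only lowers that figure to about 93%.

That calculation would mislead if three minutes were too short to reveal an active bead. Here every responder gives at least 20 events and the rest give none, so few can have been missed. The twofold spread in counts is also about what chance produces around a mean of 30, giving no reason to discard the busiest beads. One-step release and similar lifetimes further support a single kind of attachment.

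Next, consider whether something else could be holding the filament. Silica, BSA and the ligand might be sticky, but the protein-free beads never bind. Those controls lack HaloTag, though the tag is not expected to bind actin, and its covalent linkage makes anchor failure an unlikely explanation for release, especially as the same beads bind repeatedly. Washing removes free ezrin that might compete. Some oxygen scavengers acidify buffer over time, but the agreement among beads gives no hint of important drift, and the common load makes their events comparable.

Finally, the protein could associate with itself before coupling. A dimer that attaches and releases as one would count as one unit in these statistics. This would matter for a claim about monomers, but her proposed wording already allows for it.

She should pool the events from all 18 binding beads and report the lifetime at the stated force and room temperature. She can describe it, with good confidence, as coming predominantly from single binding units. No further data are needed.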